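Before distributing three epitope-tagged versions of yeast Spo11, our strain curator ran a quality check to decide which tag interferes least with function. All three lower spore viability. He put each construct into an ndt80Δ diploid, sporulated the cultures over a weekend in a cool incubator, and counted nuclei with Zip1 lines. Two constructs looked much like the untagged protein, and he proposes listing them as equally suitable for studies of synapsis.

Hold off on that listing. A tag can make Spo11 a hypomorph, and a weekend blocked in prophase can give some badly impaired variants widespread synapsis while doing little for others. These two constructs could behave very differently in normal meiosis.

He should retest them with NDT80 restored, sampling a time course at a fixed temperature to catch each strain's prophase peak. Red1 staining will identify the right stage without stalling cells. He can then judge each tag by how many of at least 100 Red1-positive nuclei contain multiple Zip1 lines.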